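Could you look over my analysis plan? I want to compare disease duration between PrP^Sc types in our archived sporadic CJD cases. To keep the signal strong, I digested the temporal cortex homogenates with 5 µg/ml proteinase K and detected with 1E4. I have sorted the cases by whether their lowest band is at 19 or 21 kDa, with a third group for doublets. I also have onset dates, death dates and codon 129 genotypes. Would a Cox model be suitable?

A model fitted now could count type 1 patients as type 2 or mixed, distorting any difference in survival. At 5–10 µg/ml proteinase K (PK), 1E4 can give a 19 kDa band from both type 1 PrP^Sc and largely protease-sensitive abnormal PrP. You might expect gentle digestion to leave only longer fragments, but here the apparent size can fall. The antibody may favor a short, weakly resistant fragment, although that is unproven.

Mark every case as untyped for now, keeping its band sizes and assay conditions on record. Then rebuild the groups.

First, incubate equal portions of each homogenate at 37 °C for an hour with 0, 5, 10, 25, 50 and 100 µg/ml PK. Take known type 1, known type 2 and non-CJD brain through the same treatment. Make duplicate blots for 1E4 and 3F4.

Second, decide which lanes count. You need the type 1 reference at 21 kDa, the type 2 reference at 19 kDa and an empty negative lane. Expect this above 25 µg/ml, usually from 50 upward.

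Third, classify each patient by what survives there. A lasting 19 kDa band confirmed by 3F4 supports type 2. One replaced by 21 kDa supports type 1. Reserve your possible mixture group for cases that retain both.

Fourth, set aside cases that fade near 25 µg/ml and are negative with 3F4. Examine them for PK-sensitive PrP^Sc using full PRNP sequencing and immunohistochemistry alongside non-CJD tissue. Also separate any with a five-step 1E4 ladder, which suggests variably protease-sensitive prionopathy.

A Cox model accounting for codon 129 is then reasonable, provided hazards are roughly proportional. I cannot predict how many labels will change, since the evidence for this artifact is sparse and comes from one laboratory. Your series will show whether it affects your archive.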